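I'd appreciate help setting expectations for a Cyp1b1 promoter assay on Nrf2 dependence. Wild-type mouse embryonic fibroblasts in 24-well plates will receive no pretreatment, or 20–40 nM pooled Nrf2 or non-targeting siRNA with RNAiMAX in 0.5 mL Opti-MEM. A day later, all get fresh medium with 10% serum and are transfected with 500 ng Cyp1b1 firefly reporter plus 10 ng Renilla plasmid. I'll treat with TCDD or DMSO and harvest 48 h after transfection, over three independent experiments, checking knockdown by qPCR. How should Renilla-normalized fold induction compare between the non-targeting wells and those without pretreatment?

Let's tally what the cells receive. At 20–40 nM in 0.5 mL, we add 10–20 pmol of siRNA, roughly 130–270 ng. A day later, every well gets 510 ng of plasmid, usually the harsher transfection.

Could the first lipid exposure suppress induction regardless of sequence? This is an ordinary siRNA dose, short duplexes provoke little interferon response in fibroblasts, and the medium is replaced 48 hours before harvest. Even if pretreatment halved plasmid uptake, firefly and Renilla would fall together, and dividing TCDD by matched DMSO wells cancels shared baseline shifts. We would need a selective loss of Ah receptor responsiveness, which is unlikely without evident toxicity.

We might also wonder about the day in Opti-MEM, which can slow growth. However, two days in 10% serum allow roughly one or two doublings for recovery, while TCDD drives transcription within hours and is barely metabolized. Any lag should mainly affect raw counts.

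So we expect about the same normalized fold induction in non-targeting and unpretreated wells, perhaps with somewhat lower raw luminescence after siRNA. With knockdown confirmed at harvest, reduced induction in Nrf2 siRNA wells relative to non-targeting wells would support an Nrf2 contribution.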